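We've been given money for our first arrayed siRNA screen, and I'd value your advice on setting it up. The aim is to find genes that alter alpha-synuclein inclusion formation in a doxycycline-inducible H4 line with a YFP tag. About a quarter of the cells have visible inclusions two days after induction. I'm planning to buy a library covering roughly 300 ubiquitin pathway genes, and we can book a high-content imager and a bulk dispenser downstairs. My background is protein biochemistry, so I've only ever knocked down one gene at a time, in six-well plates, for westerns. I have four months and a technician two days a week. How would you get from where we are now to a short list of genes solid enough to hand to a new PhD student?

I'd screen in 96-well plates and reserve half the time for validation, aiming to hand over three to five genes.

1. In month one, build the assay. Order pooled siRNAs, and optimise reverse transfection around 10 to 20 nM siRNA, 0.1 to 0.3 µl RNAiMAX and 2,000 to 4,000 cells per well. Induce after 24 to 48 hours, fix 48 hours later and stain with Hoechst.
2. Pilot with two unrelated non-targeting controls, mock-transfected wells, PLK1 siRNA to check delivery through cell death, SNCA siRNA and uninduced wells. Check that both non-targeting controls match induced mock wells for YFP per cell. If only one is low, replace it, since it may have an off-target effect that would let hits that merely lower expression pass as normal. Proceed once positive and negative controls separate cleanly on two different days, ideally with Z' above 0.3.
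3. In month two, run three independent replicates, about six plates each, with controls on every plate and medium in the outer wells. Have your technician dispense and image.
4. Score the percentage of YFP-positive cells with inclusions, counting at least 500 per well. Record cell number and YFP intensity too, because toxicity and reduced expression will be your main false hits.
5. In month three, retest the best 20 to 30 genes with four individual siRNAs each. Require at least two to agree, and confirm knockdown by qPCR.
6. In month four, run soluble and insoluble synuclein westerns, ideally also with untagged protein. Leave rescue or CRISPRi to the student.

Use 384-well plates only if the facility already runs them routinely. Before starting, freeze one large cell batch and reserve one lot of tetracycline-free serum to keep induction consistent.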